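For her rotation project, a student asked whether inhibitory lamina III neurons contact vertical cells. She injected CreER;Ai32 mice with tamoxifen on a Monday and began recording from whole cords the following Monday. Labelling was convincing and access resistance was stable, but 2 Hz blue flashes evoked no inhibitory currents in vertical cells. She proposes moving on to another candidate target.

Monday to Monday is only seven days. Photocurrents that early are probably too small to trigger spikes, so existing synapses would stay silent. She should repeat the experiment at least three weeks after injection, confirming firing directly because that guideline derives from a single driver.

Her rate also needs checking. Even constitutive Nts-Cre cells in whole cord often miss at 2 Hz, although parvalbumin cells in differently lit slices manage 10 Hz. She should measure spike success from rest at 0.1, 2 and 10 Hz, then retest vertical cells at a dependable rate.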